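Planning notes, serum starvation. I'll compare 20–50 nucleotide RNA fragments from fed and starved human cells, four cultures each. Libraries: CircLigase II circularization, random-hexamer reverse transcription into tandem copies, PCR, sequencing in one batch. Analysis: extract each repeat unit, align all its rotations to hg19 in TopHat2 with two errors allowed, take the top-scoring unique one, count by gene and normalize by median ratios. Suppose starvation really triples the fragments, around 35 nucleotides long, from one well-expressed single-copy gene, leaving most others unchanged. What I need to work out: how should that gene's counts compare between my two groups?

TopHat2 was built for linear reads, and relies on their bases being in genomic order and long enough to place uniquely. Your repeat units have arbitrary starts, but trying every rotation restores the correct order in at least one candidate.

Could those extra candidates create false matches? Thirty-five rotations, each allowing roughly 5,500 variants with up to two substitutions, searched against six billion positions, give only about a one-in-a-million chance of a random hit. Ambiguity matters near 20 nucleotides and in repeated sequences, but your fragments are around 35 nucleotides and single-copy. Neighbouring rotations can tie when an end base matches the flanking genome, but they identify the same gene, so count those ties once. Even discarding them would remove a similar fraction in both groups.

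Circularization and hexamer priming also favour some sequences, but you are comparing the same fragments between conditions, so those efficiencies should cancel. With most other genes unchanged, median-ratio normalization should preserve the difference.

You should see about threefold higher normalized counts for that gene in the starved cultures, a log2 fold change near 1.6. The exact fragment ends may be uncertain by a base or two, which won't affect the gene-level comparison.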